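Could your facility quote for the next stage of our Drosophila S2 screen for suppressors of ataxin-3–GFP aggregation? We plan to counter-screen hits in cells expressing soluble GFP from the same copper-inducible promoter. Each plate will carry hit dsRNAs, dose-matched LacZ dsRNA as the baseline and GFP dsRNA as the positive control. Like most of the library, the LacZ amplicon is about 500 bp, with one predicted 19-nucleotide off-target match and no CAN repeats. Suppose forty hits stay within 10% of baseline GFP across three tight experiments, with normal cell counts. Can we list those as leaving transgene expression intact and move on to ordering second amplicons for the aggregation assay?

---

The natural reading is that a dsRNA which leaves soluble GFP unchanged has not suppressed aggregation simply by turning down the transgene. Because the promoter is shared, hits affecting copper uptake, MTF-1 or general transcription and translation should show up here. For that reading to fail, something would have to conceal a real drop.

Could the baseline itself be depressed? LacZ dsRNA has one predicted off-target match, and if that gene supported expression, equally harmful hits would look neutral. Would anything on the plate reveal that? GFP dsRNA shows only that the signal can fall further. Cell counts can stay normal while expression drops, and three tight experiments would repeat the same bias three times. No well shows what these cells express without dsRNA.

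One match is ordinary for the library, but an off-target in a library reagent spoils one result, whereas one in the baseline shifts them all. Nor does agreement among forty hits clear it. They were picked for suppressing aggregation, which favors mild reducers of expression, and then picked again for resembling LacZ. The match may well be harmless, but the plan cannot show that.

So I would not yet list them as leaving expression intact. The quote should add mock-treated wells and a second, unrelated control dsRNA with no 19-nucleotide matches, at the same dose and induced identically on every plate. If all three agree well within 10%, list the forty and order the amplicons. If LacZ alone is low, hits matching it are lowering expression too, and need retesting against the clean control in both cell lines. If both dsRNAs are equally low, suspect a general response to dsRNA and keep the dose-matched baseline.

Until then, the hits are only indistinguishable from LacZ, whose neutrality is untested.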